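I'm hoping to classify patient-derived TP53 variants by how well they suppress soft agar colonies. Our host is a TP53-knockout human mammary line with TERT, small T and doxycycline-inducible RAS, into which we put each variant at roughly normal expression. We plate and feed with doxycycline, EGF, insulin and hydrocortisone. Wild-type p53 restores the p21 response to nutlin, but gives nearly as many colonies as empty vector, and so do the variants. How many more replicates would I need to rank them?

More replicates will do little until wild type and empty vector separate. Your three supplements can allow colonies even when p53 works, making functional variants look inactive.

Start with just those two reference lines. Grow them without doxycycline, wash them in unsupplemented medium, and plate with doxycycline in the base, cell layer and overlay. Keep EGF, insulin and hydrocortisone out of everything until day 3. Then resume complete feeds with fresh doxycycline every two to three days, using equal volumes, and score around week three. Include your present schedule and uninduced wells for comparison.

You want few wild-type colonies and many vector colonies. If both stay high, check for pituitary extract or serum and extend the gap. If both fail, check viability and shorten it. This timing comes from one tamoxifen-based knockdown system, so verify on plastic that doxycycline induces RAS without supplements, and compare survival there too.

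Once the references separate, run every variant beside them. Your ranking will describe colony suppression after temporary deprivation, which may partly reflect stress survival.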